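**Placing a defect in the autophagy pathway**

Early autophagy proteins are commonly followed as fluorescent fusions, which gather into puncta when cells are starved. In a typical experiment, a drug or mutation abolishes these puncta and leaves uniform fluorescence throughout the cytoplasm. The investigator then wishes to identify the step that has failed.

Uniform fluorescence can come from soluble protein or from protein on membranes too small and dim to distinguish. Before naming a step, separate identically treated tissue into membrane and soluble fractions without detergent. Immunoblot several early proteins, normalize pellet signals to a membrane marker, and compare with induced controls. Measure ATG8 lipidation separately on a urea gel.

Loss from the pellet at constant total abundance supports defective recruitment or retention. Persistence, once aggregation is excluded, suggests a later block: at or before lipidation if ATG8–PE falls, or in assembly if it does not.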